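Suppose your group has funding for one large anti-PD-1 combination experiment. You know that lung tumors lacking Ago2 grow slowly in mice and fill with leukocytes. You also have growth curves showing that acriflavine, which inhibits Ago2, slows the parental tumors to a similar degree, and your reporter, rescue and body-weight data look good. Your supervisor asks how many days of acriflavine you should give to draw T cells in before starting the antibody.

Most of us would take the schedule from the knockout's infiltration, which assumes that the drug recruits leukocytes at all. Nothing you have measured shows that. The deletion touches only cancer cells, while acriflavine circulates, also inhibits topoisomerases and may harm dividing immune cells. Where deletion gives severalfold more leukocytes, be ready for the drug to leave about half as many, and to slow growth even without T and B cells.

So postpone the scheduling question. First count CD45+ cells and their subsets per milligram near day five, before tumor sizes diverge much, and again later. Then run the drug and the knockout, each with its control, in intact and Rag2-deficient mice. Divide mean intervention volume by mean control volume, and test the intervention-by-host interaction on log volumes. A benefit that needs adaptive immunity gives a ratio near one in deficient animals.

If either infiltration or immune dependence disagrees with the knockout, evaluate another compound before buying antibody. The reversal rests on one model and dose, and reports elsewhere are mixed, so let your own pilot decide.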